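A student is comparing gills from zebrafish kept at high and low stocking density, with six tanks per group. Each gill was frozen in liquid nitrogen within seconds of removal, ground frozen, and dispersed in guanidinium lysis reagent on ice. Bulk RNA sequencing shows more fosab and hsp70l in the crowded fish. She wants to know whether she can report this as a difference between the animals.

Measured RNA equals the RNA present at collection, plus synthesis during preparation, minus losses. When living cells are digested, the synthesis term can be substantial even on ice, and identifying it takes 4-thiouridine labeling with an intact labeled control.

These gills went from liquid nitrogen straight into denaturant, so they had no opportunity to transcribe. That term is effectively zero. Given comparable RNA quality, the measured difference therefore estimates the difference at collection. She should run her usual differential expression analysis, with tanks as replicates, and report both genes with the rest.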